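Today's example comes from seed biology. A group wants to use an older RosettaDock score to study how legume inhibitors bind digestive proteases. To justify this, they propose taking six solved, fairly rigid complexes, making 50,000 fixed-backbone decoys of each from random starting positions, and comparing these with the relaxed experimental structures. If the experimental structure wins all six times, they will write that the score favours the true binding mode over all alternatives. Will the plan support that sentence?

Think about where the points on their plots come from. The native points come from someone putting the proteins in the right place and refining them. Every competing point has to be discovered by a search. And random-start docking can leave funnels deeper than the native almost unsampled, even with more than twice their number of decoys. So the answer is no. A faulty score could win all six contests.

What should they do? They should find tougher competitors with ReplicaDock, which often exposes those funnels at about the cost of a large random-start run. Its temperatures, moves, run length, constraints and selection come as a package, so they should adopt the lot.

Here is the recipe. You run four low-resolution trajectories, each of five million unbiased Monte Carlo steps. You choose three temperatures that span bound to unbound states and exchange about 25% of the time. You try swaps and save poses every 1,000 steps. You hold the partners near each other with an encounter constraint allowing an 8 Å gap, and in two trajectories you cap the contact reward at −10 Rosetta units.

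Throw out just the hottest level and anything with interchain_cen over 10. Refine the rest, roughly 36,000 poses. Then put the unbound monomers onto the solved complex, refine that 1,000 times in exactly the same way, and plot both sets as interface energy against interface RMSD.

Do you see a populated funnel below the native? Retest it with bound backbones and equal refinement effort, in case the native was handicapped. If it remains clearly deeper, that target fails. Does the native stay lowest with unbound backbones, while independent trajectories sharing a cap setting visit the same regions? That earns a pass, provisional because this search also misses basins sometimes. Any other outcome is inconclusive. Have the group replace their sentence with those verdicts, target by target.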